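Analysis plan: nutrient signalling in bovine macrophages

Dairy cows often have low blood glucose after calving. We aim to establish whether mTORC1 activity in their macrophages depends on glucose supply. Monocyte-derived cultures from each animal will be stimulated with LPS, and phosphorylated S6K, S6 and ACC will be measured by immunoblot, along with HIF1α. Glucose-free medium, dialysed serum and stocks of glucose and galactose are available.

The primary analysis will compare pS6K within each animal across 10, 2, 1 and 0 mM glucose, with no other sugar supplied. Rapamycin at 20 nM will define the inhibited signal, and viability will be recorded.

Galactose cultures will be analysed separately as a test of restricted glycolysis. In activated mouse dendritic cells, that sugar supports sufficient respiration to leave AMPK inactive and mTORC1 active, despite loss of HIF1α. Treating it as deprivation could therefore give a false negative. Because bovine macrophages may differ, pACC will be used to assess energy stress in every condition.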